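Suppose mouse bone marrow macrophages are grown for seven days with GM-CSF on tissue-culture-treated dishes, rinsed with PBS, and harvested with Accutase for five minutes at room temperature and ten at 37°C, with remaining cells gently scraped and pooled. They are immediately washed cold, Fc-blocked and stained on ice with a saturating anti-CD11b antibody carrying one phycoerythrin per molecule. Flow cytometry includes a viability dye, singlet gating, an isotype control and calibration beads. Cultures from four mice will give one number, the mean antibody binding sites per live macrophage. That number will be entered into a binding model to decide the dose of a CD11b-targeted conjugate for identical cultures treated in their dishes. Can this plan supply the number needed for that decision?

The model needs the number of sites the conjugate can reach on macrophages attached to their dishes. The assay counts antibody bound after harvesting, so I need both a sound count and a reason to think it carries over.

The counting looks reasonable. Saturation, one phycoerythrin per antibody and suitable beads give antibodies bound per cell, while Fc block, the isotype and the gates handle background, dead cells and doublets. Bivalent binding means this needn't equal CD11b molecules, but binding sites are the stated quantity. GM-CSF cultures are heterogeneous, yet a mean is appropriate for total binding capacity, and pooling the scraped cells avoids leaving the most adherent ones behind.

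Does the surface survive harvesting unchanged? Accutase is gentle, but it is proteolytic, and nothing here establishes that this epitope is spared. Even if it is, CD11b is an adhesion integrin with an intracellular pool. The cells spend fifteen minutes detaching, ten of them at 37°C, when exocytosis and internalisation can alter surface numbers. Washing cold afterwards only preserves whatever has happened by then.

There is also the underside of the cell. CD11b helps macrophages grip plastic, and receptors in close contacts may be poorly accessible to a bulky conjugate. Detachment exposes them to antibody. So exposure and mobilisation could inflate the count, while cleavage could lower it, and I can't assume these cancel. Four mice could agree closely while sharing the same bias, and neither beads nor isotype would reveal it.

Would that affect the dose? If conjugate were in vast excess, occupancy would depend mainly on concentration and affinity. But this model is using site number to choose the dose, so I can't dismiss an error of unknown size in that input.

Labelling before detachment would tie the count to the right state, provided the label survives harvest. Accutase could then remove bound label, so I would avoid it.

I wouldn't use the number from the plan as written. I'd Fc-block and stain the attached cells on ice, confirming saturation in the dish, then wash out free antibody and lift them by gentle scraping in cold, enzyme-free buffer. The calibrated mean from those live cells is the estimate I'd put into the model.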